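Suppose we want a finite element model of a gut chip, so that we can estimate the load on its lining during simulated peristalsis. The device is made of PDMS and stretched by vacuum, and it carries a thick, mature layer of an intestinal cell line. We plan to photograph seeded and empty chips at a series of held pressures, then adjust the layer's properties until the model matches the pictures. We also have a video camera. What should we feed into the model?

Think about what those pictures can tell the fitting program. A mature Caco-2 layer stretches along with the chip without detectably changing how far it goes. Given two matching sets of pictures, the program may conclude that the lining contributes nothing, and your load estimates will inherit that conclusion.

Now let go of the vacuum. With that same layer attached, the recoil time constant is about one second, against roughly 0.7 seconds without it. Take the cells away and the extra delay goes with them. Peristalsis keeps the tissue moving, so your model needs this information.

Here is how you collect it. Use your photographs to verify that strain rises linearly with pressure. Focus on the resting plane, because the stretched membrane will blur. Hold about 10% stretch, vent suddenly, and film, starting with at least ten frames per second for five seconds or longer. Follow the membrane pores to get crosswise strain relative to rest. The tail of the recovery follows exp(−t/τc), so plot the natural logarithm of strain against time and take τc as −1/slope.

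Laboratories do not all get the same result here, and your cell line needs to show the effect on your bench. Take three or four mature chips and keep the pneumatics unchanged. Record several releases before a sham flush and several after it. Then apply trypsin, wash out the cells, and revisit the same positions at one hour. That ends the culture, so it comes last. Handle a coated chip without cells identically. You are looking for a drop in τc that exceeds the scatter and occurs only when cells come off.

If you find it, fit the bare device to the stripped recordings first, then add a layer with a time-dependent response to match the seeded ones. If you don't, report the tissue's load as unresolved by these measurements.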